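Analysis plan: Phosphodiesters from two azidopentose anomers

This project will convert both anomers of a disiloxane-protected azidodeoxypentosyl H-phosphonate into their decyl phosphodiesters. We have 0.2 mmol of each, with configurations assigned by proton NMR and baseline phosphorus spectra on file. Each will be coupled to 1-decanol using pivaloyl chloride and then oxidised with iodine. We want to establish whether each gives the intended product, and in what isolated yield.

We will replace pyridine with 2,6-lutidine in both the coupling mixture and the iodine solution. Under standard conditions, pyridine can expel the activated anomeric phosphorus group and form considerable N-glycosyl pyridinium salt, so a poor yield could be misread as poor coupling. Lutidine is too crowded to attack readily.

Each dried anomer will receive 3 mL of dry lutidine, five equivalents of decanol and, ten minutes later, 4.5 equivalents of pivaloyl chloride at room temperature. Aliquots examined by ³¹P NMR will define the endpoint, anticipated near 22 hours. Incomplete conversion early on will not count as failure. At completion, we will oxidise promptly with 1.5 equivalents of iodine in 2 mL of 50:1 lutidine/water for an hour at 0 °C, quench with buffered thiosulfate and purify the triethylammonium salt.

Identification will require a phosphorus resonance near −2 ppm in CDCl₃ and an anomeric proton coupled to phosphorus by 6–7.5 Hz. Our planning yield is about 40%, although precedent is slight. Without a pyridine control, we will make no claim about the size of the solvent's benefit.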